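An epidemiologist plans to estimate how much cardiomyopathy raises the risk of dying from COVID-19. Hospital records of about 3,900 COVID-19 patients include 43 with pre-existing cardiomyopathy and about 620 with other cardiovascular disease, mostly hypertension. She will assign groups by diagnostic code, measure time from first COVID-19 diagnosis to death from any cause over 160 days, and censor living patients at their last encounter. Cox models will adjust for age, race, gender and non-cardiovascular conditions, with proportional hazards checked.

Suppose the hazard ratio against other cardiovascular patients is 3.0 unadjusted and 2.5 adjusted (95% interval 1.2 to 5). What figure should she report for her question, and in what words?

She should report the adjusted hazard ratio of 2.5, in words such as these: "Among patients with COVID-19, pre-existing cardiomyopathy was associated with 2.5 times the hazard of death from any cause within 160 days of diagnosis, compared with other cardiovascular disease (95% interval 1.2 to 5), after adjustment for age, race, gender and non-cardiovascular conditions."

The adjusted figure is the right one because the crude 3.0 partly reflects differences in those characteristics. The comparison group needs naming because it consists mostly of people with hypertension. The interval matters because, with only 43 cardiomyopathy patients, anything from a modest to a large increase is compatible with the data.

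Could counting all deaths simply be picking up the ordinary mortality of cardiomyopathy? The width of the interval suggests roughly eight to ten deaths in that group, or about a fifth of the patients. A background mortality of roughly 5 to 10% a year would produce only one or two deaths among 43 people in 160 days. The comparison group also has background deaths, and removing those from both sides would shift the ratio little relative to its uncertainty. Ordinary mortality is therefore unlikely to explain the result. Death from any cause is also a sensible endpoint, since it avoids having to decide whether a cardiac death soon after infection was due to the virus.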